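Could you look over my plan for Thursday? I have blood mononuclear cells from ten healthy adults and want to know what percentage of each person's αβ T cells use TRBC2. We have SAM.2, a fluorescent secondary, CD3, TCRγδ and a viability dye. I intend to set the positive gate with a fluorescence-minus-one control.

SAM.2 can miss dim cells that JX1.1 detects, and your control cannot reveal them. Add directly conjugated anti-TRBC1 (JOVI.1), ensuring your secondary ignores it. Laboratories' results differ, so check several donors for two distinct clusters and at most about 3% double negatives. Then report TRBC2+ cells over all live αβ T cells. Dividing by single positives won't repair an undercount.

If validation fails but TRBC1 gives two clean peaks, report the TRBC1-negative percentage as inferred TRBC2. Reserve this fallback for healthy cells, since patients can have spurious TRBC1-dim subsets or receptor-negative tumors.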